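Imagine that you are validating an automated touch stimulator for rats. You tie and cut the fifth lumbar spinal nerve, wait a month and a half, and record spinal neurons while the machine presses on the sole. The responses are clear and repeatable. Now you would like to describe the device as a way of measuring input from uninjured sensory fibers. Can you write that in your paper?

You can't yet, because the nerve you cut may be carrying signals again. Its axons can grow around the tie, often as a translucent thread you would overlook. They conduct from the sciatic nerve by two weeks and reach the foot by three or four. So record, re-cut the stump and all regrowth at the original site, and record again, bearing in mind that cutting may itself shift spinal excitability. Finally, confirm that sciatic stimulation no longer activates the L5 root. Until you test or interrupt that route, say that both spared and regenerated fibers may contribute.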